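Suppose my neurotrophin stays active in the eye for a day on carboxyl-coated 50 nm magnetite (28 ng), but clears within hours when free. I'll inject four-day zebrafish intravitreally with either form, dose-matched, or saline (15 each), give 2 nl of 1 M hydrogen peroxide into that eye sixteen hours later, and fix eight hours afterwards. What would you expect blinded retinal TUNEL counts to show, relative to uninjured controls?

TUNEL labels broken DNA ends, so it reports dying cells, along with some severe direct oxidative damage, whatever the cause. The challenge is 2 nmol of peroxide in a very small eye, and eight hours is a reasonable interval for labelled nuclei to accumulate. On the stated lifetimes, bound neurotrophin is active at the sixteen-hour challenge and roughly until fixation, whereas the free protein has long gone.

The carrier could imitate protection by consuming peroxide, or hide it by generating radicals. However, 28 ng of magnetite is about 0.12 nmol, and oxidising all its ferrous iron would consume only about 3% of the peroxide. A substantial effect would therefore require rapid catalysis. Only a few percent of the iron in a 50 nm particle lies at the surface, that surface is coated, and magnetite's radical-generating activity is weak near neutral pH. Its breakdown of peroxide to oxygen is also unlikely to compete with a bolus that diffuses into the retina within seconds to minutes. Particles without neurotrophin should therefore give counts close to those of injured saline controls.

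Free neurotrophin could also leave survival signalling that outlasts the protein. To erase the difference between formulations, though, a brief exposure would have to protect as well half a day later as continuing stimulation does. Kinase signalling generally fades within hours of ligand withdrawal, so a small residual benefit is more plausible.

Uninjured retinas should show only a few developmentally dying cells, and saline followed by peroxide should give a clear increase. Free neurotrophin should give counts near, or slightly below, that injured level. Particle-bound neurotrophin should give the lowest counts of the injured groups, shifted towards the uninjured baseline though probably still above it, with prolonged neurotrophin activity the likeliest explanation.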